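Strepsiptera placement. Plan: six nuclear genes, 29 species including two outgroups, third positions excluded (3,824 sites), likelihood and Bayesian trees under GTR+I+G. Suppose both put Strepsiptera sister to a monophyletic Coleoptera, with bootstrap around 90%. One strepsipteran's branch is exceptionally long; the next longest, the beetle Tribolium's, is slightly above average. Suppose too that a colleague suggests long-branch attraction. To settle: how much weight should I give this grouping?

My colleague's suggestion makes a prediction I can check. Long-branch attraction occurs when fast-evolving lineages independently acquire the same states and the analysis mistakes these for shared ancestry. One strepsipteran is certainly a candidate, but it needs a partner, and Tribolium is only slightly above average. Being second longest doesn't make it especially long.

The shape of the tree matters even more. If Tribolium were the attractor, I'd expect Strepsiptera to land beside it, either inside the beetles or by pulling it out of them. Instead the beetles remain monophyletic and Strepsiptera joins their common stem. For chance matches to produce that at 90% bootstrap, they would have to favour beetles collectively over every other lineage, including the distant outgroups. Nothing in these branch lengths suggests such a bias. Excluding third positions removes the most saturated sites, and likelihood with rate variation further reduces the danger.

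I also wonder about model misfit, since GTR+I+G assumes a common base composition across lineages. Both analyses share that model, so their agreement isn't independent confirmation, and bootstrapping would not expose a systematic bias. However, it would take a substantial compositional shift shared specifically by beetles and strepsipterans. That is less likely at first and second positions, and I have no sign of it here.

I'd therefore give the grouping substantial weight and report Strepsiptera as the well-supported sister of Coleoptera, with long-branch attraction an unlikely explanation. Six genes don't make it final, and exclusion from the beetles applies only to the beetle lineages sampled. To answer my colleague directly, I'd rerun without Tribolium, then without the longest strepsipteran provided another remains, and also analyse the amino acids. I expect the grouping to survive, though perhaps with somewhat different support.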